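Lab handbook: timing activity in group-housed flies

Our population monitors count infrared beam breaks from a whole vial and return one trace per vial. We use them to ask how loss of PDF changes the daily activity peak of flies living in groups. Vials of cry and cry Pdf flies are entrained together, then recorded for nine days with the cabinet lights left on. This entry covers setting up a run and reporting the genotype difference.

1. Divide each genotype among roughly 30, 300 and 1,000 lux, measured at the vials. Double mutants can peak hours after controls in dim light and hours before them in bright light, whereas cry flies hardly move. One setting can therefore give either answer, however steady the controls look.
2. Use several vials per condition, matching group size, temperature and lamp type, so that brightness is the only environmental difference.
3. Fit a cosine to each vial's second day of constant light. Later peaks are unreliable because mutant rhythms last only four or five cycles.
4. Take circular means and wrap each mutant-minus-control difference as ((difference + 12) mod 24) − 12. Test for change across intensities by bootstrapping whole vials, since these are your independent units. Add intermediate levels if jumps approach twelve hours, where direction becomes ambiguous.
5. Report period and rhythmicity, because the mutants' shorter period adds drift even this early.
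6. Repeat everything, as runs can differ by a few hours. Attribute a general direction to PDF loss only when all intensities agree.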